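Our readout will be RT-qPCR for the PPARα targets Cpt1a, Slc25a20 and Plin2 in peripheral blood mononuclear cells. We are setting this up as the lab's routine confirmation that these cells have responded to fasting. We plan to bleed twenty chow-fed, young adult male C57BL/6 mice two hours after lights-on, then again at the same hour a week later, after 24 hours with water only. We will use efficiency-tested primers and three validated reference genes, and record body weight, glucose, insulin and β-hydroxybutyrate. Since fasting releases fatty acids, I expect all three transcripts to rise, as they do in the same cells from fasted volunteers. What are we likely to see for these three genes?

Let's start with whether the mice will really differ between bleeds. Two hours after lights-on they should be recently fed, and 24 hours without food should raise fatty acids and ketones substantially. Matching the hour handles clock time, a week allows reasonable recovery from a small bleed, and your primers and reference genes cover the usual measurement problems.

But why does this readout work in volunteers? Fatty acids rise, the cells respond, and you sample a broadly comparable cell population before and after a fairly mild challenge. I'm less sure those last parts transfer. A day without food costs a mouse something like a tenth or more of its weight, raises corticosterone sharply and can induce torpor. It also drives monocytes and many lymphocytes out of circulation. Your second tube will probably contain a different mixture of cells, under a much stronger stress signal.

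Would that be enough to hide induction? Suppose, for illustration, that monocytes supply half of your Plin2 signal and their share falls by four fifths. You would lose nearly 40 percent of the signal, enough to cancel a 1.5-fold rise in the remaining cells. Stable reference genes wouldn't correct that. And those remaining cells are mostly lymphocytes, with little PPARα compared with liver, so we can't count on strong induction overwhelming the shift. PPARδ could still raise these targets, particularly Cpt1a, but all three share the same vulnerabilities. Your metabolic measurements would confirm that the animal fasted without settling what its blood cells did.

So I wouldn't expect a dependable rise in all three. Flat or lower values are quite plausible despite a successful fast, though I can't confidently call each gene's direction. Treat these twenty mice as a validation of the panel before making it routine, add differential cell counts at both bleeds, and let weight loss and β-hydroxybutyrate confirm the fast.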